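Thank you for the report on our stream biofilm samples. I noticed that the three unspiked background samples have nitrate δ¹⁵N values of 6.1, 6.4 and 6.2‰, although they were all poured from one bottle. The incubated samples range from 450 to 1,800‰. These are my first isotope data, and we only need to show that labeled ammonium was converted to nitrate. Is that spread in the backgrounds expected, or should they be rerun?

Yes, that spread is expected, and there is no need to rerun them. Your backgrounds average 6.2‰ with a standard deviation of about 0.15‰, and routine precision for nitrate δ¹⁵N is around 0.2 to 0.5‰. Portions from one bottle differ slightly because each is prepared and measured separately.

Even your lowest incubated sample is about 444‰ above background, more than a thousand times the spread, so the data clearly show that label from the ammonium reached the nitrate pool.

For your write-up, you could say: "Nitrate δ¹⁵N was 450 to 1,800‰ after incubation with ¹⁵N ammonium, compared with 6.2 ± 0.2‰ in unspiked water (mean ± SD of three analytical replicates)." Check the method on the report first, and write "nitrate plus nitrite" unless nitrite was removed, since common methods measure them together.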